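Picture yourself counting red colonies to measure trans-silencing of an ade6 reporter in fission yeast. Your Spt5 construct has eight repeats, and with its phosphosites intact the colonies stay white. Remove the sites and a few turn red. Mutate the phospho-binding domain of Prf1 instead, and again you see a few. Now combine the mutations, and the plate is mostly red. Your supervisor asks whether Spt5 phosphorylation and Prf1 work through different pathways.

Count your mutations before answering. There are three, because Spt5 normally has eighteen repeats. Shortening can turn epistasis into synergy, even with a white control and phosphosite mutants that match across lengths. The evidence is narrow, so test it yourself. Substitute all eighteen repeats at the endogenous locus and remake the double. With full-length single-mutant frequencies a and b and negligible background, independence predicts a + b − ab, while epistasis predicts about the larger frequency. Replicate, because those are close. If you find epistasis there, favor a shared pathway, however red your first plate was.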